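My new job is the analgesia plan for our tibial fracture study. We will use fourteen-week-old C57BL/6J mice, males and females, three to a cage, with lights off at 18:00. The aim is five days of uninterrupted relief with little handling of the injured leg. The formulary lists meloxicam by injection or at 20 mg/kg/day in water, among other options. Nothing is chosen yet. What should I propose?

Water would spare the handling, and the arithmetic is easy: dose times body weight, divided by daily intake. But that formula treats an intermittent input as though it were steady. Averaging is only fair when a drug lingers long enough to smooth over the intervals. Otherwise, concentrations swing between excess and shortage.

My mice will do most of their drinking after 18:00. With meloxicam's half-life of about 2.3 hours, a mouse that stops at dawn has 16% left at noon and 3% by dusk. Occasional sips will soften that, but late-day levels usually fall short of the estimated therapeutic range. Whether pain returns is unproven, though perfect bottle weights would give me no warning if it did.

So reaching the daily target won't meet my brief, and loading them beforehand can't bridge the gap. The listed dose is also known to be hazardous: five days can inflame the stomach and intestine, with marked weight loss and sometimes peritonitis in females. Injecting 5 mg/kg subcutaneously buys only about six hours, and frequent repeats risk toxicity.

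I'll propose carprofen in water to the veterinarian, with surgery and early recovery covered separately, and confirm that it is enough for fracture pain. Unless that regimen is already validated, I'll check both sexes for gut lesions and sample plasma at 06:00 and 18:00, early and late in treatment.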